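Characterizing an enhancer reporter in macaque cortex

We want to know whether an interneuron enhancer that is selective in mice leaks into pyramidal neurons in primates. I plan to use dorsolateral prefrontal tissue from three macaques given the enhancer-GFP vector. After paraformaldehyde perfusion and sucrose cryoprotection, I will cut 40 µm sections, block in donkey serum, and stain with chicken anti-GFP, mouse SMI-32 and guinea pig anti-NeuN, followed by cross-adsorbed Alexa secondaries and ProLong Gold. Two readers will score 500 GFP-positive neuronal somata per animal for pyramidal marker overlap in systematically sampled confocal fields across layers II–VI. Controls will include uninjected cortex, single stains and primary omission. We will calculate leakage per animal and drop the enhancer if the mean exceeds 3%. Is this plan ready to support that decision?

A 3% cutoff leaves little room for misclassifying cells, so I looked at errors in both directions. Lipofuscin in macaque cortex, bleed-through and secondary cross-reactivity could all create false overlap, but uninjected tissue, single stains and primary omission address those. Confocal imaging should separate neighbouring somata. Counting 500 cells gives about 15 events per animal at the threshold, which is adequate unless the result is borderline.

The harder problem is what SMI-32 identifies. It recognises non-phosphorylated neurofilament, which is abundant in only a subset of pyramidal neurons, especially large cells in deep layer III and layer V. Many smaller pyramidal neurons, including much of layers II and upper III, stain weakly or not at all. A GFP-positive, NeuN-positive cell lacking SMI-32 could therefore be either a correctly targeted interneuron or precisely the leakage you want to detect. NeuN cannot distinguish them, and sampling every layer does not recover cells that the marker misses.

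This could reverse your decision. As a rough illustration, if SMI-32 labelled a third of the pyramidal cells expressing GFP, true leakage of 6% would read as 2%, and you would keep the enhancer with every control looking clean. You could not safely apply a correction factor, because leakage may favour particular pyramidal subtypes. Some parvalbumin interneurons can also stain with SMI-32, so the overlap is not even a strict lower bound.

I am quite confident that the plan as written risks passing a leaky enhancer, and I would make one change before using it for this decision. Replace SMI-32 with a broad excitatory marker, preferably fluorescent in situ hybridization for SLC17A7, which encodes VGLUT1, combined with GFP and NeuN immunostaining on sections cut to suit that assay. The transcript marks somata, whereas VGLUT1 protein lies mainly in terminals and would not classify cell bodies. You can then apply the same sampling scheme and 3% rule to the fraction of GFP-positive neurons containing SLC17A7.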